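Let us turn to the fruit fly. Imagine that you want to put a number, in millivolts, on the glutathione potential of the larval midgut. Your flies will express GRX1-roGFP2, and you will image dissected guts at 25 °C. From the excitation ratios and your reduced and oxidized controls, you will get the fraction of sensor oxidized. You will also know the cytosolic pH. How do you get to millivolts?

You need a midpoint, and you should measure your own. As purified protein, this fusion titrates some 10 mV more negative than free roGFP2. We can't assume that holds in flies, but if it does, the familiar −280 mV makes your gut look 10 mV too oxidizing.

So titrate fused and free protein together in degassed DTT redox buffers, at pH 7.0, for 2–3 hours. Take the fusion's half-oxidation potential, add 12.85 ln(oxidized/reduced sensor), and subtract 59.16(pH − 7). Report that midpoint and pH. If you can't titrate, use −290 mV with about 10 mV of extra uncertainty.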